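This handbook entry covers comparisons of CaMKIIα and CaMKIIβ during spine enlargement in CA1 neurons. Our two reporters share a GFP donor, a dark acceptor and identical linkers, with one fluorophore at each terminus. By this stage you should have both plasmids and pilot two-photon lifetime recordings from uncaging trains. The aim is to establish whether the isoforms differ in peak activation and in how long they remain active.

Establish each reporter's oligomeric state before interpreting the recordings. This layout preserves α holoenzymes but appears to disrupt β. Because phosphorylation between neighbouring subunits prolongs activity, poor assembly should reduce buildup and hasten decay. Matching baselines cannot exclude this, and normalization cannot correct it.

1. **Prepare lysates.** Express each reporter and a singly tagged reference of the same isoform separately in HEK293 cells for two days. Sonicate in buffered saline and ultracentrifuge to remove debris.

2. **Size the complexes.** This step matters most. Load supernatants onto Superose 6, exciting at 475 nm and detecting at 507 nm. Assembled reporter elutes near its reference and smaller species follow, so compare peak areas. Run a denaturing gel, since cleavage also produces late peaks.

3. **Confirm by fluorescence correlation spectroscopy.** Measure the lateral and axial focal radii, w and z, with beads. Fit lysate data to G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)] for the diffusion time T. With two-photon excitation, D = w²/(8T). Expect around 10 µm²/s for holoenzymes and 60 µm²/s for truncated monomers, but rely on your own reference and monomeric control. One fitted value can conceal a mixture. Coexpress rising proportions of untagged subunits to test coassembly.

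4. **Test mutants.** Blocking calmodulin binding should eliminate the response. Removing the autophosphorylation site should speed decay, roughly tenfold for α. A reporter already as fast as that mutant may lack sustained activity.

5. **Repair and repeat.** For abnormal assembly, change linkers, relocate tags or supply untagged subunits, then redo sizing and imaging. Differences that disappear were probably artefacts.

6. **Calibrate amplitudes.** Design affects scale independently: a second acceptor can double the signal while barely changing kinetics.

7. **Limit your claims.** Until the checks pass, report sensor differences and mention assembly. The β evidence comes from cell-line lysate, endogenous neuronal subunits may partly compensate, and real isoform differences remain possible.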